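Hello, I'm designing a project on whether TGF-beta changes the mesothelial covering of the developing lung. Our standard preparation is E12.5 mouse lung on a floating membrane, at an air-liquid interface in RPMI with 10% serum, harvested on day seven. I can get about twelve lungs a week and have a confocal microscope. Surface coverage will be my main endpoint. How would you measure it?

Your whole project depends on recognising one cell type after its surroundings have been replaced. Staining does that indirectly, through gene expression, which needn't stay as it was in the animal. When the baseline pattern is lost, missing signal can't be read as missing cells. You might report that TGF-beta removes the covering, or overlook a real effect because the controls already look bare.

The natural choices, WT1 and ALDH1A2, are both unfaithful by about a week in your preparation. Good ACTA2 or EMCN staining won't vouch for them, since those hold regardless. The observations are qualitative, and neither the cause nor the onset is known.

I would spend the first litters on a time course of untreated lungs, fixing some at explantation and others on, say, days one, two, four and seven. Stain for both markers with E14.5 sections in every run. If an early window gives a reproducible outline across independent controls, do the experiment within it. If none does, validate an independent mesothelial lineage label or move to uncultured lungs. Until then, don't calculate coverage for any face of the explant, or treat an absent outline as a defect.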